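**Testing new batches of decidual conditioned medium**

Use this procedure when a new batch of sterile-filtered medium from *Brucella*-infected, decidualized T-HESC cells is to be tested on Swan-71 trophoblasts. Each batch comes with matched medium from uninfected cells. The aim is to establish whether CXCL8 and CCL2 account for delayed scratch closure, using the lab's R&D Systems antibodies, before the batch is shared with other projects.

1. Combine both antibodies at 0.5 µg/mL each. This restores closure, whereas doubling the dose loses the rescue and slows controls, possibly by removing chemokine that migration requires.
2. Preincubate with medium for 1 hour to allow binding, and keep the antibodies present for the 18-hour assay.
3. Test every dose in both media, with antibody-free wells and isotypes matched for total antibody, so that slowing by the treatment itself is visible.
4. Score rescue against unblocked uninfected-cell medium, because equaling an impaired control is not recovery.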